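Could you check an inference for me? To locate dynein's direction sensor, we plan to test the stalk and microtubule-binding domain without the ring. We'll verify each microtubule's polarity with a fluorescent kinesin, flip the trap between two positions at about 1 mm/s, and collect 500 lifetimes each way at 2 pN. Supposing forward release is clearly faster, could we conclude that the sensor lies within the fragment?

The usual objection would be misassigned filament polarity, which your kinesin check takes care of.

Your inference also treats a force reached in an instant as equivalent to the same force reached gradually. When an attachment is sensitive to the route taken, its lifetime describes both the molecule and the manoeuvre, and no amount of repetition separates them.

A trap moving at your speed can load the bond at up to 25,000 pN/s. For this fragment, such jumps raise the forward release rate while leaving the backward rate in line with slow measurements. Under slow ramps, expect rupture at about 1.2 pN either way. The spike may change how the bond breaks, though that explanation is unproven. Your supposed result would therefore establish faster forward release after a jump, and could lead you to dismiss the rest of the motor wrongly.

Before assigning the asymmetry to the fragment, look for it with slow ramps on the same preparation. Use a stationary trap at 0.025 pN/nm and sweep the stage at 225 nm/s, counting only attachments formed at zero force. Run the complete, nucleotide-free motor domain alongside, which should break near 1.6 pN forward and 2.7 pN backward. Verify the stalk's registry too, since cross-linking the helices in the strong-binding state gives the fragment a modest asymmetry even under ramps. Then compare the two rupture-force distributions for each construct, and claim a direction sensor only where the difference survives slow loading.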